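How far can a label be trusted in a new place? In mouse colon, the standard surface markers for dendritic cells, which instruct other immune cells, also admit unusual macrophages. These inflate the count and colour the functions attributed to dendritic cells.

Similarly, γGT-Cre, a tool for deleting genes in the kidney, can act in the spine even when a limb bone tests negative. Spinal deformities blamed on the kidney may therefore arise locally. Both tools reach cells that the usual checks overlook.

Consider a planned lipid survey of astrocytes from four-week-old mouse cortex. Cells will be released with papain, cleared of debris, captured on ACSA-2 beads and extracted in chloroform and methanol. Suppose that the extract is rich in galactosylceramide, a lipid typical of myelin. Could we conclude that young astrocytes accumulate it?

We could not. As with the markers and the deletion tool, one criterion defines the population, so anything else meeting it lends its properties to astrocytes. Oligodendroglia are rich in this lipid.

They also survive debris removal and accompany ACSA-2 selection, probably through a shared antigen. Limited evidence puts the product at about 60% astrocytes and one-third O4-positive oligodendroglia. Split the suspension, and pass half through a column with anti-O4 beads before labelling its flow-through with ACSA-2. Expect about 85% astrocytes and 6% O4-positive cells. Stain both preparations for O4 and compare lipid per cell. A steep fall would implicate oligodendroglia, and even the remainder should be reported as possible carry-over.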